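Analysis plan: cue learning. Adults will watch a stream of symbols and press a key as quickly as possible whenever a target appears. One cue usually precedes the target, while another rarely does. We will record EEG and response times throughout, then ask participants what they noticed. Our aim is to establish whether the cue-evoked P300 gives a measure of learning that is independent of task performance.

Informed participants may prepare on only some trials. If the P300 follows that preparation, subtracting cue averages will understate their knowledge. We will therefore run two comparisons on correctly detected targets, using mean parieto-occipital amplitude 300–600 ms after the cue, before target onset. Aware and unaware participants, and early and late phases, will be analysed separately.

1. Within participants, we will pair each low-probability trial with the unused high-probability trial nearest in time whose response time lies within 5 ms, repeating at 10 and 15 ms. We will average the high-minus-low amplitudes.

2. Within high-probability trials, we will pair each participant's fastest and slowest thirds and average the fast-minus-slow amplitudes.

Both will be compared with the unmatched difference, using participant-level confidence intervals. A vanishing matched effect alongside a speed effect resembling the original will indicate cue use, and knowledge will be scored from reports. Survival at every tolerance will support cue sensitivity beyond speed. Because findings differ between laboratories, the analyst must verify the pattern here before adopting either reading.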